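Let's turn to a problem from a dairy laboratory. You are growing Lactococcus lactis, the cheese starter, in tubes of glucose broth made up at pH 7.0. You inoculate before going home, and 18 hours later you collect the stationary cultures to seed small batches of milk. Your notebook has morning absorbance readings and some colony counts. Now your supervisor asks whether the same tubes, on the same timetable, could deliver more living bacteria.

Most of you would look up the optimum pH for growth and stay close to it. But think about the whole night. These cells turn sugar into lactic acid, stop growing, and wait in that acid until you arrive. Extra base at the beginning can neutralize some of it. So choose your starting pH by who is alive at harvest, and test well above the textbook optimum.

How far above? Haemophilus influenzae, which is normally grown near 7.4, grows well in supplemented brain-heart infusion started at 9.0, and leaves something like four times as many live cells at 18 hours. Even there the evidence is limited, and you can't borrow either number for Lactococcus. You have to measure.

First, dissolve your medium in nine-tenths of its water, autoclave it and cool it. Second, titrate portions to 7.5, 8.5 and 9.0 with one-molar sodium hydroxide, keeping one at your usual 7.0. We do it in that order because hot alkali damages sugars. Top up to volume and sterilize through a 0.22 micron filter. Third, add any fragile supplements just before use, and verify each pH on a small sample. Fourth, give every tube the same inoculum and incubate as you normally would, say at 30 degrees without shaking.

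Fifth, at your true harvest time, read the pH, dilute and plate. Multiply the colonies by the dilution factor and divide by the milliliters you spread. Why not just read absorbance? Because the spectrophotometer happily counts corpses.

Do all this on three separate days and take the pH with the most colony-forming units per milliliter, even if it turns out to be your original one. That answer belongs to this strain, medium, atmosphere and harvest time. Be wary of supplements that cells convert into base, since those undo our reasoning. And finally, make sure the cells still acidify your milk properly.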